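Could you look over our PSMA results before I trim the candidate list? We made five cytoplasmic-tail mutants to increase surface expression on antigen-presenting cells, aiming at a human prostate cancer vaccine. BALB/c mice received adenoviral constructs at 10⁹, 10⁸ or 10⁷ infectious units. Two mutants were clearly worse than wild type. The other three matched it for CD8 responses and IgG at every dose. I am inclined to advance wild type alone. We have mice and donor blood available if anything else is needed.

Keep those three for now. Adenovirus may supply so much PSMA per transduced cell, even when diluted, that improvements stay invisible. Support for this is still narrow, so let the following experiments decide.

1. Most importantly, retest them against wild type as mRNA in lipid nanoparticles. Pilot 1.5 µg intramuscularly, prime and boost, seeking wild-type responses above background but clearly beneath your adenoviral values.
2. Budget ten mice per group, then refine with n ≈ 16(s/log10 F)². Here s is the pilot's standard deviation of log10 responses and F is your worthwhile fold gain. Add mice for three comparisons.
3. Assay against wild-type PSMA, reporting ratios and confidence intervals separately by platform.
4. Transduce monocyte-derived dendritic cells from six donors with all four vectors, since mice can miss effects in human cells. Compare surface PSMA and viability within donors at 48 hours, adding autologous T cell expansion if practical.
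5. Advance consistent winners that hold their own in your clinical vector, then check folding with conformation-specific antibodies and test tumour control. Remove a mutant when both new comparisons exclude a worthwhile benefit.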